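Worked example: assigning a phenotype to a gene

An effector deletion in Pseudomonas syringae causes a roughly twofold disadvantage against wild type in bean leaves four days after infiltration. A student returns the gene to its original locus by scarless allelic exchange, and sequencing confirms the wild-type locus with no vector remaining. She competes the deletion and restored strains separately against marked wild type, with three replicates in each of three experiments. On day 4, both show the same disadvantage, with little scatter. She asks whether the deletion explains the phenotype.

An early negative result deserves caution when a gene is supplied on a plasmid. Rescue of a mild defect may then be delayed until late in the population plateau, possibly because dosage or expression differs from normal. Here, however, the locus has been rebuilt exactly. If the deletion were the only relevant change, the restored strain would simply be wild type and should behave that way from the start. Day 4 is a fair test, and the ordinary analysis applies.

For each leaf, obtain the competitive index by dividing the ratio of test strain to wild type by the same ratio in the inoculum. Take logarithms and estimate each strain's mean and the difference between them, with confidence intervals that account for experiment. Then compare each mean with zero.

When both means lie clearly below zero and their difference is too small to represent meaningful recovery, the deletion does not explain the disadvantage. The student should suspect another change in that lineage and remake the deletion from a fresh parental stock. She has no need to keep plants for another ten days.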